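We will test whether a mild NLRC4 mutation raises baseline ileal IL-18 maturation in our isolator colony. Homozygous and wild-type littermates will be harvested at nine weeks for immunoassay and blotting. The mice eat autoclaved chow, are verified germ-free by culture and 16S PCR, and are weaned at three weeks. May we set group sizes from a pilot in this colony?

Review: A pilot misleads if something else already stimulates the controls, because the effect then looks too small to pursue. In ordinary housing, commensals induce intestinal IL-18 and probably cover up mild inflammasome activity, which is why germ-free comparisons are needed. Such masking requires a microbiota, and these animals have none.

The usual calculation is therefore appropriate. Estimate variance from age- and sex-matched pilot mice, choose the smallest difference worth detecting, and size the groups accordingly. Count each mouse as one replicate, normalise to total protein, and give each its own lane when scoring cleaved IL-18.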